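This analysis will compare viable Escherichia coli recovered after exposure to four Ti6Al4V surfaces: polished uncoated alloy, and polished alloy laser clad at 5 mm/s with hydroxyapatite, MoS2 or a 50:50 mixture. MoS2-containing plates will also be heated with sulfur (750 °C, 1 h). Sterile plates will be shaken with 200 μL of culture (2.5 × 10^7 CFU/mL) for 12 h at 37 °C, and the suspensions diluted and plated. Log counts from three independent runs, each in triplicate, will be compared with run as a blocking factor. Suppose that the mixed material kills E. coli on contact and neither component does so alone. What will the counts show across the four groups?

The mixed coating will give the lowest viable counts, while the hydroxyapatite and MoS2 coatings will give counts close to those of the polished alloy. The size of the drop cannot be predicted, since it depends on how fast the surface kills and how often cells meet it. Each plate receives about 5 × 10^6 cells, and shaking a small volume for 12 h gives them repeated opportunities for contact.

Cladding roughens the metal, and a rough surface could retain some cells and lower recovery relative to the polished control. However, both single-component coatings are clad at the same speed, so a general effect of cladding would appear in all three coated groups. For texture to imitate the expected result, the mixture alone would have to trap most of the bacteria, roughly 90% for even a one-log drop. Ordinary differences in roughness among clad surfaces are unlikely to do that in a shaken suspension. The MoS2-only plates also share the sulfur treatment, which accounts for that step.

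Triplicates will be averaged on the log scale within each run, and the mixture will be compared with each of the other three surfaces, with run as the block. Differences will be reported as log reductions with confidence intervals. A consistent reduction against both single-component coatings, as well as the polished alloy, will be read as antibacterial activity that requires the two materials together.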